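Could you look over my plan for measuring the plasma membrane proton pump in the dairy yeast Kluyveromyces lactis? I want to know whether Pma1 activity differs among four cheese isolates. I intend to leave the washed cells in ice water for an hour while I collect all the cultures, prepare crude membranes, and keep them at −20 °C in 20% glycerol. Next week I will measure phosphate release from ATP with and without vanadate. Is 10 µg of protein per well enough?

Skip the hour in water and assay the membranes on the day you make them. This matters far more than protein loading. In baker's yeast, glucose starvation removes about 80% of Pma1 activity, and frozen storage costs about half even with glycerol. Together they can leave nothing detectable. Vanadate would still lower your readings because it inhibits other ATPases, so you could end up ranking your isolates by their background.

Break the cells promptly after harvesting from glucose medium. For each isolate, run replicate wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin, starting with 10 µg of protein for 60 minutes at 30 °C. Then calculate:

Pma1 = (total rate − rate with vanadate) − (total rate − rate with oligomycin).

Report anything within replicate scatter as undetectable. The subtraction fails if an isolate carries an oligomycin-resistant transporter.

Those loss estimates rest on one baker's yeast lineage and may not transfer to K. lactis. Before relying on storage, split one preparation and compare its corrected activity fresh and thawed.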